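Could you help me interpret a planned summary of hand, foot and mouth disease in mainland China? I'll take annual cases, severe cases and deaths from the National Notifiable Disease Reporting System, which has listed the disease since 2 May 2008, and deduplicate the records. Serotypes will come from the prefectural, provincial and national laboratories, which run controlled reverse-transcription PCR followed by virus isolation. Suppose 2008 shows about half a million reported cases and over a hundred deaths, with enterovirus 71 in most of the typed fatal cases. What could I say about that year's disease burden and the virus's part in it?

The main question is how much of the 2008 total reflects the arrival of mandatory reporting. Notification and publicity would both bring previously unrecorded illness into the system, and could multiply counts relative to earlier years. That would undermine a claim that incidence rose. To overturn a claim of substantial burden, however, most of the half million deduplicated cases would have to be false diagnoses. This is unlikely for a fairly recognisable childhood illness, and better reporting cannot plausibly explain away deaths with laboratory evidence of infection. The larger error probably runs the other way, because many mild cases never reach a clinic and the months before 2 May were not systematically covered.

A second concern is that typed patients are a selected group, usually weighted towards severe illness. The enterovirus 71 share among deaths therefore cannot be applied to all cases, many of which may involve coxsackievirus A16 or other enteroviruses. Selection could also affect the fatal cases if few were typed, so that denominator should be given. Still, reversing the finding would require the untyped deaths to differ sharply from the typed ones. Controlled PCR with isolation makes widespread misidentification unlikely, and the virus's known ability to cause brainstem encephalitis and pulmonary oedema supports a causal role.

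The summary can reasonably state that mainland China had a substantial burden in 2008, with about half a million reported cases and over a hundred deaths, and that enterovirus 71 predominated among typed fatal cases and was probably the leading cause of fatal disease. This corresponds to roughly 38 reported cases per 100,000 population and two to three deaths per 10,000 reported cases. The counts should be labelled as a likely underestimate from a partial first year of notification, without implying a measured rise over 2007.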